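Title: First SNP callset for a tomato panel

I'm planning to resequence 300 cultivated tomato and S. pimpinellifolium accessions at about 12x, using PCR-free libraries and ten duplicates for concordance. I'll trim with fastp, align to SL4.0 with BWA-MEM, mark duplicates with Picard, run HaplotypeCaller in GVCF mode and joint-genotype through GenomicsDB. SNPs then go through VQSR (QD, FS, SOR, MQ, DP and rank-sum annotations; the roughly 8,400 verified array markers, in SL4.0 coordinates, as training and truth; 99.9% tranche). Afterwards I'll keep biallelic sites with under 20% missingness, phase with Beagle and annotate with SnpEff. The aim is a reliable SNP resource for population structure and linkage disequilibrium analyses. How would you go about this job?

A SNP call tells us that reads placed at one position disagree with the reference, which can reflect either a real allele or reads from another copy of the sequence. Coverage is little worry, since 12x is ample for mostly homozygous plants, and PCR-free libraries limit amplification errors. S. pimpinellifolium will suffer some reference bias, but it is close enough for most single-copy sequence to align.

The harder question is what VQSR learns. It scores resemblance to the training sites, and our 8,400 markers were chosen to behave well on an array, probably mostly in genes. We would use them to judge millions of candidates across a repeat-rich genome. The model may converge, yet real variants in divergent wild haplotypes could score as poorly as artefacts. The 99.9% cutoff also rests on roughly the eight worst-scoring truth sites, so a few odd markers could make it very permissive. Which way is the error more likely to run? That depends on whether more than about eight markers are badly called in our data. Behaving well on an array shows that a SNP is real, but VQSR reads its annotations from our alignments, where a real SNP can still attract paralogous reads or show strand bias. If just one marker in a hundred does so, we have about ten times as many bad sites as the tranche may reject. Excess permissiveness is therefore a more pressing risk than losing wild alleles.

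Those markers would hurt us twice, first by teaching the model that artefact-like annotations are acceptable, and then by forcing the cutoff down to retain them. False SNPs with similar profiles would pass throughout the genome, potentially blurring clusters and shortening apparent linkage disequilibrium. The duplicates would give little warning, since both libraries share the same mapping errors. The fault lies in a recognisable minority of markers, though, and removing them should leave thousands to train on.

I would keep the pipeline with one change. We should hard-filter the markers on our raw joint-call annotations, removing those with QD < 2, FS > 60, MQ < 40 or SOR > 3 after checking the distributions. We then use the survivors for both training and truth, and recalibrate the unfiltered callset at 99.9%.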